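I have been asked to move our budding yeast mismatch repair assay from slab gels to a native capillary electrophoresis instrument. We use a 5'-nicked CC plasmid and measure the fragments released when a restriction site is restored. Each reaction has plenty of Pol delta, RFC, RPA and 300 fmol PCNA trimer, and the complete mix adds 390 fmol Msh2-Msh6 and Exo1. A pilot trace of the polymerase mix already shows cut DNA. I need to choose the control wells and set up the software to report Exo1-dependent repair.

My first thought is to subtract that pilot signal everywhere, but it will not carry over. It comes from Pol delta displacing the nicked strand past the mispair, and Msh2-Msh6 suppresses this through its PCNA interaction, without needing to bind the mispair. My molar ratio of Msh2-Msh6 to trimer is 390/300 = 1.3, enough to remove nearly all of it. Subtracting the pilot would understate repair.

So I need four wells: polymerase mix alone, plus Msh2-Msh6, plus Exo1, and plus both. I expect product in the first, almost none in the second, and recovery in the fourth. Exo1-dependent repair is well four minus well two.

The software must also distinguish products. Displacement leaves a flap that slows one fragment, whereas mature repair gives both expected sizes. I will export total cut DNA and mature product separately, checking against a gel that the capillary resolves the flap.

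A flat second trace could look like a failed injection. I will add a well with PCNA raised above Msh2-Msh6, which should bring product back.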